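Subtracting a deletion mutant's trace is meant to reveal how much ATP the ATP synthase makes when starved Zymomonas bacteria meet acid. Yet the strain missing the catalytic part is also poor at making ATP by other routes, and nobody knows why. Subtraction can therefore overstate the synthase's share. I take from this that a difference from wild type includes everything a mutant has lost.

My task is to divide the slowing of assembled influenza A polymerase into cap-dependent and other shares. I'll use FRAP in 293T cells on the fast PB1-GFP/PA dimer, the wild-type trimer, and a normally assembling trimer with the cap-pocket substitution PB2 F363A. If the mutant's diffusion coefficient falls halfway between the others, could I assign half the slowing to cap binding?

This is another subtraction, with F363A as the blank, though only the logic carries over from bacteria. Any missing contact with a slow partner would swell the share I give to caps. And F363A does lose most of its RNA polymerase II (Pol II) association, which is probably part of why it moves about fourfold faster. I couldn't claim half.

I need a blank that holds on to host partners, so I'll purify candidates through PB1 and compare serine-5-phosphorylated Pol II per complex. F404A preserves that association and moves like wild type, but some labs find it still active. Before reading its mobility as a cap share near zero, I'll verify that my construct has lost cap binding and cap-dependent transcription.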